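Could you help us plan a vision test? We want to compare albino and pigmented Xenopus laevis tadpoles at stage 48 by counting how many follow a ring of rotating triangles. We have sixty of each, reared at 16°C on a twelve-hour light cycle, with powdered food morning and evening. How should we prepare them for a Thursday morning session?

Start with what a tadpole must do to be counted: it has to see the triangles, and it has to swim. Whenever a score demands something beyond the ability under study, capable subjects can fail on the extra demand. Microbiologists who screen bacteria for clear halos on the polymer levan miss active clones, probably because clearing takes more digestion than merely cutting the chains.

Your extra demand is movement, and keepers find that satiated tadpoles often stay still. Breakfast would probably lower both scores, and could make a sighted group look blind.

So withhold food for about 24 hours. Finish both groups' last meal on Wednesday morning, move them into clean medium so that nothing remains to filter, and skip the Wednesday evening and Thursday morning feeds. Test without food, then feed immediately. You may have read that tadpoles need food before and during avoidance training, but that rule doesn't apply here. The best fast length is unknown, so try a few dishes first to confirm that most animals swim and stay healthy.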